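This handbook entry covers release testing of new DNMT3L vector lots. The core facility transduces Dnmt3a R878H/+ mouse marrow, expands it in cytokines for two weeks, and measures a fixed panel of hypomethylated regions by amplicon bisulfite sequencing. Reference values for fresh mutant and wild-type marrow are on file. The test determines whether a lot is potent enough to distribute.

1. Run empty vector beside every lot. These cells retain enough DNMT3A activity to remethylate partially, probably because culture keeps its expression high, so even a dead lot could beat the filed mutant value.

2. Calculate potency as (lot − empty vector)/(wild type − empty vector). Only this narrower window reflects the lot's activity.

3. Never substitute Dnmt3a-null cells as the blank. They barely rise and would conceal the background.

4. Remeasure the background whenever medium or timing changes, because it is only thinly characterised, in one culture system.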